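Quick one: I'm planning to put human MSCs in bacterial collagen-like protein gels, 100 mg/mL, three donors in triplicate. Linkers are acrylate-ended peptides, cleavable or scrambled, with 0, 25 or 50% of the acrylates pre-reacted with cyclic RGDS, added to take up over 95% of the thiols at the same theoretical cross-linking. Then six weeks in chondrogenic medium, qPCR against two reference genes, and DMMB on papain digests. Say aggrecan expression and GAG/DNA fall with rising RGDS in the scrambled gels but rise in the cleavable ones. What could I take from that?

The obvious reading is that RGDS helps chondrogenesis when cells can remove it and hinders it when it stays. That makes biological sense. Early integrin engagement supports MSC survival and the start of differentiation, whereas persistent adhesion favours a spread, more fibroblastic cell. Agreement between aggrecan expression and GAG/DNA would show that the effect reaches matrix deposited per cell.

What could undo that is stiffness. MSCs respond to it, and an acrylate carrying RGDS can't also form a bridge, so the real modulus might drift with RGDS even at the same theoretical cross-linking. But to produce your reversal, adding RGDS would have to affect the two networks quite differently. They have the same protein concentration, thiol uptake and degree of substitution, and their linkers have the same length and composition. Any softening from dangling linkers should therefore be about equal at each RGDS level and push both series the same way. The cleavable gels will loosen as cells digest them, but that is part of the treatment, and your 0% pair shows what degradability does without RGDS.

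So starting stiffness is an unlikely explanation, and the straightforward reading holds. If the opposing trends appear in each of your three donors, you can conclude that the effect of RGDS depends on linker cleavability: it suppresses aggrecan expression and GAG accumulation when permanently tethered, and promotes them in a gel that cells can cut to release it. Report that as the linker-by-RGDS interaction, with donor as the biological replicate.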